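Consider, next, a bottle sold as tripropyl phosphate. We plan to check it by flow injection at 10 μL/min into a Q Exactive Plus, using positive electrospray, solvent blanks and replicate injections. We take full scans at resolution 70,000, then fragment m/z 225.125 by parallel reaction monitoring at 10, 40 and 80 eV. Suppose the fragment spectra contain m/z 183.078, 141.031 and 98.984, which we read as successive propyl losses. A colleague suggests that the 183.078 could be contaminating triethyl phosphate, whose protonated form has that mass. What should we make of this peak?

We should read the peak as a fragment of the m/z 225.125 ion, formed by loss of one propyl group as propene. Our colleague is right about the mass: this fragment and protonated triethyl phosphate are both C6H16O4P+, so no resolving power could separate them. For the contaminant to explain the peak, however, it would have to reach the collision cell. In parallel reaction monitoring, the quadrupole first selects a window around 225.125, typically one or two m/z units wide. Protonated triethyl phosphate lies 42 units below that and is rejected before fragmentation, even if the bottle contains some. The ambiguity would apply to a peak at 183.078 in the full scan, where there is no such selection.

The other fragments fit our reading. From 225.125 through 183.078 and 141.031 to 98.984, we have three steps of 42.047, each the mass of propene, ending at protonated phosphoric acid. We therefore keep the assignment and take the spectra as support for a phosphate ester carrying three propyl groups.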